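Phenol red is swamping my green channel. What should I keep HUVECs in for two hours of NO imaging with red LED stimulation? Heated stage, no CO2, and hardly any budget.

Use phenol red-free HBSS containing calcium, magnesium and glucose, with 10 to 20 mM HEPES, adjusted to pH 7.4 at 37 °C. It's cheap, has little green background and should keep a confluent HUVEC monolayer in good shape for two hours without CO2. Add about 100 µM L-arginine so that eNOS has a steady supply of substrate.

I'd also add 8 mM sodium pyruvate, since the cells' fuel can affect whether red light raises the NO signal at all. HUVECs may manage on glucose alone, so compare dishes with and without it, each with an LED-off control.

If you'd rather make the buffer yourself, HEPES-buffered Tyrode's works equally well with the same supplements. Use 140 mM NaCl, 5 mM KCl, 1.8 mM CaCl2, 1 mM MgCl2, 5.5 mM glucose and 10 mM HEPES, then adjust the pH with NaOH and filter it. Avoid ordinary bicarbonate-buffered medium, even without phenol red, because it turns alkaline in room air.

Try a two-hour run on a spare dish first. If the cells round up, add 0.1% BSA or 0.5 to 1% serum after dye loading, and recheck your NO donor response because protein can reduce the signal. Phenol red-free L-15 is a richer CO2-independent option for longer sessions, though its background may be higher.

Rinse twice to clear the old medium, allow 15 to 20 minutes to settle on the stage, and keep a lid on to limit evaporation. Image only every few minutes and run an LED-off dish on the same schedule, because excitation light alone can shift the signal from DAF dyes.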